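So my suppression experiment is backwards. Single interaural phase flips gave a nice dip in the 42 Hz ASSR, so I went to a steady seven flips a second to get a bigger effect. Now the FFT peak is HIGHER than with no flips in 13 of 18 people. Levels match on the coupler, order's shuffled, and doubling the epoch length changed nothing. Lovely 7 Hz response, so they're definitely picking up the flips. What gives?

Six times seven is 42, so the sixth harmonic of that lovely flip response lands exactly in your ASSR bin. That's my bet. The two add as vectors, so the peak can grow even if the ASSR is suppressed, and phase differences between people could explain your other five. Longer epochs can't separate identical frequencies.

You can check most of this with what you have:

- Look at 28, 35, 49 and 56 Hz. Subtract no-flip from flip spectra as complex values for each person. A 42 Hz remainder comparable to the 35 and 49 Hz peaks supports overlap, though periodic dips in the ASSR itself could also produce those peaks.
- Subtract the no-flip waveform from your single-flip average, then sum copies spaced a seventh of a second apart. If that predicts a decrease, rapid flips aren't behaving like isolated ones. The dip may adapt away, and 143 ms is also less than the roughly 200 ms the ASSR needs to rebuild.
- Inspect each ear's envelope spectrum from the coupler, because matched levels can hide flip transients. If you find any, smooth the transitions.

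For the next run, keep 42 Hz and try 6.5 flips per second. The nearest flip harmonics are 39 and 45.5 Hz, although the full back-and-forth cycle can contribute at 42.25 Hz, so use eight-second epochs to resolve it. Flips will no longer all fall in envelope troughs, so ramp them and add a control with equal phase jumps in both ears. If the boost vanishes or reverses, overlap was probably responsible. If it persists only with interaural flips, real enhancement becomes plausible.

If you need flips in the troughs, any regular rate will put a harmonic at 42 Hz, and even randomly chosen troughs leave the flip response phase-locked to the modulation. Modulating at 84 Hz should largely escape the harmonics, which fade with frequency, but you'd be studying a more subcortical ASSR that may not show your dip. I'd instead return to isolated flips, jittered 0.8 to 1.2 seconds apart, and track amplitude and phase around a few hundred of them. That's also the safer design if the dip itself is what you care about.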